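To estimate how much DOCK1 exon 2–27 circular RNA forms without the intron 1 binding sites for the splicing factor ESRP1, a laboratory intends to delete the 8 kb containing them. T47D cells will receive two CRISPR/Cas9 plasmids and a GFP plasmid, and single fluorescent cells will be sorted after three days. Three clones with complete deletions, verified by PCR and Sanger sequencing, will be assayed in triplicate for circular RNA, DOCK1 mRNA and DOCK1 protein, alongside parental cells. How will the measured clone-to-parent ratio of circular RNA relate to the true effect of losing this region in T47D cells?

Comparing edited clones with their parent works best in near-diploid, uniform cells that keep their identity through cloning, so it is worth asking how well T47D fits.

T47D is aneuploid and may carry more than two DOCK1 copies. A retained intact copy would pull the ratio towards one, but verifying complete deletion, including loss of the wild-type product, addresses that. The DOCK1 mRNA and protein measurements would also expose a substantial change in gene dosage or transcription.

The method further assumes that each clone resembles the parental average. A clone with less ESRP1 could make less circle regardless of the deletion. However, T47D is a firmly epithelial line with abundant ESRP1, and neither transient Cas9 expression nor sorting gives much reason to expect a consistent loss in three independent clones. Modest clonal differences, roughly tens of percent, could blur a small effect but are unlikely to create or conceal a severalfold one. An ESRP1 blot would be an easy check if one clone disagreed.

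Finally, circular RNA is long-lived, but growing a single cell to a million takes about twenty doublings, so circle inherited from before editing will be negligible.

I would expect the measured ratio to approximate the true effect, with some clonal scatter and no strong bias in either direction. A ratio of 0.3, for example, would mean that about 30% of the normal circle level persists without the region, provided DOCK1 mRNA is broadly unchanged. That describes the whole 8 kb deletion, including its ESRP1 sites.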